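Spotting a killer yeast onto a lawn is intended to detect responses to its toxin. Clearing, dye uptake and colony counts can all be negative while the lawn cells change shape, since each measures only inhibition or death. Tests sensitive to the same thing also miss the same things.

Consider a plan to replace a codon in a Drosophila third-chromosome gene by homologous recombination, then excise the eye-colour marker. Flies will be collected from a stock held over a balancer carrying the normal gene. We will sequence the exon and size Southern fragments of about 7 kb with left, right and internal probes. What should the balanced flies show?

Like the three yeast scores, these assays share one kind of sensitivity, and will overlook together whatever lies outside it. They register local sequence, and what goes unseen is copy number.

Mouse targeting can yield a tandem duplication, larger than the fragments, that retains a normal copy. The possibility is worth checking in flies, where the balancer would mask it. Expect correct bands and a mixed peak in either case, so normal copies could be undercounted.

That result cannot certify replacement. Cross the stock to a deficiency removing the whole assayed region, and test knock-in/deficiency offspring, which should lack the normal band and base. If they are inviable, use digital PCR on balanced flies, requiring two copies rather than three.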